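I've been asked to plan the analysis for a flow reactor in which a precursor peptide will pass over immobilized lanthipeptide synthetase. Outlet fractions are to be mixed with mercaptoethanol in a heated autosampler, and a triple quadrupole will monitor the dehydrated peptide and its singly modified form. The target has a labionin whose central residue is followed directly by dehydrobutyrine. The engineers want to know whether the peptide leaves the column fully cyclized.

The dehydrobutyrine next to the labionin center is what catches my eye. In at least one scaffold, that residue takes up mercaptoethanol under mild conditions while its linear counterpart does not. Roughly a third reacts in an hour, and most in five. If ours behaves likewise, which needs checking, good fractions will accumulate adduct just by waiting in the autosampler, and we would blame the column.

So I'll split the fractions before any mercaptoethanol goes in. One portion gets iodoacetamide, and I'll add a channel for the +57.02 Da product to detect free cysteine. I'll also take product-ion scans of untreated peptide to see whether cleavage within the rings is suppressed.

The column could also release lanthionine plus dehydroalanine. That has the target's mass and a blocked cysteine, so I need pooled material hydrolyzed, derivatized and examined by LC-MS to identify the ring.

For the mercaptoethanol portion, I'll fix the conditions at 10 µM peptide, 10 mM reagent and 20 mM Tris-HCl, pH 8.0, at 37 °C. Injections at one and five hours will follow the +78.01 Da species. Once the structure is confirmed, these will tell me how reactive our dehydrobutyrine is. I won't let the software label that ratio as uncyclized peptide.

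For a comparison without the ring, I'll use a precursor with its ring-forming serines and cysteine changed to alanine, verify threonine dehydration and treat it in parallel. It has no dehydroalanine, so if only the real product reacts, I still need the structural results to say which residue is responsible. I won't swap out the threonine, because alanine or serine there diverts the known scaffold to lanthionine.

I'll pass the reactor when its output shows no free cysteine, protected rings and labionin rather than lanthionine. The mercaptoethanol channel alone will trigger no change to the flow.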